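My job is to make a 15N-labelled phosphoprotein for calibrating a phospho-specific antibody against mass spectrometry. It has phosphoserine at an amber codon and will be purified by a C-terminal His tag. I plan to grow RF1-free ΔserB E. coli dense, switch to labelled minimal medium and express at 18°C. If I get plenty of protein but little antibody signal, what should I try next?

Most people would worry about truncation, but chains stopping at the amber codon would never acquire my tag.

What bothers me is that one band could hold products of two processes, with either covering for the other. Annexin A2 on cultured cells is clipped by two proteases into nearly identical fragments, so blocking one hardly changes the blot.

Without release factor 1, my band can come from phosphoserine tRNA or from near-cognate tRNAs inserting ordinary residues. After dense labelling, up to 90% could be the latter kind, and I might reject a good antibody. Phosphatase inhibitors can't protect phosphate that was never there.

So I'd check by Phos-tag gel and mass spectrometry, where glutamine at the site would indicate misreading. Then I'd abandon the high-density protocol, which doesn't suit this host. I'd dilute a starter 1:100 into complete labelled medium, induce at OD600 0.6–0.8 and express at 37°C, aiming for 80–90% phosphorylation. I'd measure the new batch's phosphorylated fraction before calibrating with it.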